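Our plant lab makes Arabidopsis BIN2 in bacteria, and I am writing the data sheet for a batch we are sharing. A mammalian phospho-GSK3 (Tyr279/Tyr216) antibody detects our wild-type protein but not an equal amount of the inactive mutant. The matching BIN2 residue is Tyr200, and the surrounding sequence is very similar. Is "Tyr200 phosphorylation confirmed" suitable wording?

Inactivating BIN2 removes every autophosphorylation site, so your blot cannot single out Tyr200. Similar epitopes can mislead: the phospho-HIPK2 antibody used for DYRK1A Tyr321 still binds bacterial DYRK1A lacking that tyrosine.

Write "Tyrosine autophosphorylation detected; residue not determined" and identify the antibody. For the stronger wording, prepare Y200F under the same conditions and blot equal amounts of all three proteins. Your band must vanish in Y200F while a general phosphotyrosine antibody still detects that mutant. If the band persists, or both signals vanish, use tandem mass spectrometry.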